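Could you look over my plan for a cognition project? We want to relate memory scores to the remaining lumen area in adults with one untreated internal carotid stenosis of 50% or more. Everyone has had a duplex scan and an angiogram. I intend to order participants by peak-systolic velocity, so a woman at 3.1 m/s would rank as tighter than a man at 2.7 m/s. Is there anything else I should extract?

Ranking by velocity is customary, but it makes long lesions look too tight. From roughly 7 mm, greater length brings faster jets through the same area. Extract total lesion length L in mm, and estimate area in mm² as 0.31 × L/(PSV − 2.02), provided peak-systolic velocity (PSV) is well above 2.02 m/s. If her lesion measures 22 mm and his 9 mm, their areas are approximately 6 and 4 mm², reversing your order. This effect has not appeared everywhere, so first test it against densitometric areas from your angiograms.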